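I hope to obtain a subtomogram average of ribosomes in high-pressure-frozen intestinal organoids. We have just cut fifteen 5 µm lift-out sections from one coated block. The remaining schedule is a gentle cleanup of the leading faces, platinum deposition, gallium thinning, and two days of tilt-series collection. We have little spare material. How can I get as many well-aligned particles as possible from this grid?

Your particle yield depends on having evenly thin lamellae, so add a platinum cap ahead of that cleanup. Cutting exposed new, uncoated tops. Even a gentle beam entering there seems to carve their irregularities into the leading faces, which then coat imperfectly. The resulting thickness streaks, known as curtains, reduce usable area and can hamper alignment.

First deposit organometallic platinum on the tops for around 20 seconds, with the grid square to the injector. Then set the grid square to the ion beam and polish the faces through that layer at 30 kV and 1 nA. A grooved face should send you back to inspect the cap. Once the faces are smooth, coat them for around 60 seconds at about 10°, and thin in stages to 150–200 nm, finishing at 50 pA.

I cannot promise a gain in resolution, as the evidence is qualitative and reports from other labs are mixed. Screen one finished section by cryo-TEM for an intact platinum rim and little curtaining. Then finish the others and collect from the most uniform areas.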